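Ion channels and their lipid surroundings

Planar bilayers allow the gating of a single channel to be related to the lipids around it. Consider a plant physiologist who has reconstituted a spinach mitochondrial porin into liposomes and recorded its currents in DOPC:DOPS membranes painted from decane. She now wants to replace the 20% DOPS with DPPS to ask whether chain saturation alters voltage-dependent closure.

Because DPPS is poorly soluble in decane, painting may underdeliver it, while retaining DOPS abandons the question. Instead, mix a 30 mM aqueous lipid suspension with the protein liposomes, 5 µL to 1 µL, and vacuum-dry it over the aperture for an hour. Fill the cup with buffer, press its top to dislodge the plug, fill the opposite chamber, and reseal with a brush wetted in pure decane. Prepare both compositions alike. This porin's tolerance of drying is unestablished, so first confirm normal gating in DOPS. Sealing alone does not demonstrate DPPS incorporation.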